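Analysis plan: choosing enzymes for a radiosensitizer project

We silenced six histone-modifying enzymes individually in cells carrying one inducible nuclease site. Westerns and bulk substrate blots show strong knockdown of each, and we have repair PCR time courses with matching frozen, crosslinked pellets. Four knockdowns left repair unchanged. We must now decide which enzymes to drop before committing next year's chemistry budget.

A single break may need so few enzyme molecules that the pool surviving knockdown can supply it. Bulk blots can therefore look convincing while the site is still served, and dropping those four enzymes now could discard a useful target.

We will first run chromatin immunoprecipitation for each enzyme, its histone mark, total histone, and IgG, covering uncut cells through late repair. We will amplify beside the cut and at a distant locus, and confirm comparable cutting.

At each time, residual occupancy will be IgG-subtracted percent input in the knockdown divided by that in identically transfected non-targeting cells, provided the control clearly exceeds background. Marks will be normalized to total histone.

An enzyme will be dropped only if repair stays normal while occupancy remains near background and its mark indicates lost activity throughout. No universal cutoff is established, so both measurements must agree. Enzymes that arrive weakly, arrive late, or cannot be measured will stay on the shortlist as unresolved, pending a knockout, degron, or inhibitor with the same local checks.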